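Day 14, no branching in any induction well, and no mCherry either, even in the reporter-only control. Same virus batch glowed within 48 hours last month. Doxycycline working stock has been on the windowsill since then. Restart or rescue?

Restart with fresh doxycycline, and use a few old wells to test the diagnosis. Doxycycline degrades in solution with light and warmth, so the windowsill stock is the likeliest culprit. Assuming mCherry is doxycycline-dependent, the dark control suggests that induction never began, which also explains the lack of branching.

1. Discard the old stock. Dissolve doxycycline hyclate at 1 to 2 mg/mL in sterile water, filter it and freeze single-use aliquots at −20 °C, protected from light. Replace any medium made with the old stock.
2. Today, add 1 to 2 µg/mL, or last month's working dose, to a reporter-only well and a couple of induction wells. Plate fresh cells for the restart at the same time.
3. Check at 24, 48 and 72 hours. Red cells confirm the diagnosis. Include a known fluorescent sample to rule out a wrong filter or failed light source.
4. If the wells stay dark, check whether the rtTA virus was omitted, if supplied separately. Next suspect titre loss from thawing or storage, then silencing. Transduce fresh cells with an untouched aliquot, plus rtTA, and add fresh doxycycline. A signal there points to failed delivery or silencing in the old plate. If that also fails, retitre or remake the virus.

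If mCherry is constitutive in this construct, doxycycline cannot explain its absence, so go straight to the microscope and virus checks.

Rescue is worthwhile if the cells are scarce, healthy and light up well. Split them if crowded, count the fresh addition as day 0 and treat the run as a pilot, since two extra weeks in culture may reduce conversion and will confound comparisons. Abandon wells that are peeling or senescent.

For the new run, replenish doxycycline every 48 hours and make visible mCherry by day 3 a condition for continuing.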